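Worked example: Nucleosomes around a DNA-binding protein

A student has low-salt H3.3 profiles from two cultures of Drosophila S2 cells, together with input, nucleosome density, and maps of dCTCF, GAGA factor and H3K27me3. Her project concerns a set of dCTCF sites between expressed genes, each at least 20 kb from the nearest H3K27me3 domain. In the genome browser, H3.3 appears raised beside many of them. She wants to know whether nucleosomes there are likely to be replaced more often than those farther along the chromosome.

H3.3 is deposited outside replication as nucleosomes are replaced, and its abundance generally follows turnover. A known exception arises where dCTCF sits at the boundary of an H3K27me3 domain. There, low-salt H3.3 peaks while metabolic labeling of new histones falls below neighboring levels, so direction has to come from labeling. The mismatch does not extend to dCTCF sites away from boundaries. Since all of the student's sites lie at least 20 kb from a domain, she can use the ordinary analysis.

First, she normalizes each H3.3 library for sequencing depth and expresses it relative to input. This reduces differences caused by copy number and uneven recovery.

Second, she centers a window of a few kilobases on each dCTCF summit and averages the signal across sites, using bins no wider than 200 bp. The summits provide the alignment, as there are no domain transitions to locate.

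Third, she compares the nucleosomes beside the summit with those in the outer flanks. She plots nucleosome density alongside, because a bound protein often occupies a gap where every histone signal is low.

Fourth, she repeats the procedure at GAGA factor sites, where H3.3 and turnover rise together. A clear peak there shows that her preparation can detect the expected enrichment.

Finally, she checks that the pattern appears in each culture and is not produced by a handful of very strong sites.

If the enrichment holds, she can report that these sites carry more H3.3 than their flanks, consistent with higher average turnover. As with any proxy, the conclusion is qualitative and applies to the group. It provides no rate in minutes and does not show that dCTCF causes the exchange, but it answers her question without a further experiment.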